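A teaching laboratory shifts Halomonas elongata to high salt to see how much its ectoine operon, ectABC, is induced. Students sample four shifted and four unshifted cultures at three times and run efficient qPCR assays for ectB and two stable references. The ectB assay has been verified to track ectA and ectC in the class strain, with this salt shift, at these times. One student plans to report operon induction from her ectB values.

**When would such a plan be unsafe?**

It would be unsafe if co-transcription were its only justification, because genes in one operon can respond differently to stress. Each would then need measuring alongside the product.

**Does that concern apply here?**

No. Her marker is already known to follow both other genes in this strain under these conditions.

**What should she do?**

She should go ahead. She subtracts mean reference Cq from ectB Cq, then takes unshifted minus shifted ΔCq at each time. She reports this as the operon's log2 induction, naming the marker and giving confidence intervals.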